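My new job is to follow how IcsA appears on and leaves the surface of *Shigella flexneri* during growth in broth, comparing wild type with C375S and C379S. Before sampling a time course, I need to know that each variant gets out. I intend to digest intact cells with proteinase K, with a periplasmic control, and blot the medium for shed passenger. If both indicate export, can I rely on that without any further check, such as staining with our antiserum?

Yes. A passenger that is digested on intact cells and also shed is exported. Serum staining could not overturn that. These very substitutions eliminate labelling of fixed *S. flexneri* by one polyclonal, and perhaps others, while export continues and the same antibody reads Westerns normally.

What I must get right is the digestion. Each strain goes into PBS at 10^9 cells/mL and 37°C, with and without 20 µg/mL proteinase K. I'll stop with an equal volume of SDS sample buffer and go straight to 100°C for 15 minutes. The right incubation time removes wild-type passenger while sparing a protease-sensitive periplasmic protein in every strain. For shedding, I'll filter the supernatant, precipitate it and blot for cleaved passenger beside wild type.

How quickly the protein turns over is then a matter for the time course, where I can follow cell-associated and released IcsA on blots, allowing for growth and new synthesis. Any variant that digests like wild type and appears in the medium goes into that experiment as exported, with no third test.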